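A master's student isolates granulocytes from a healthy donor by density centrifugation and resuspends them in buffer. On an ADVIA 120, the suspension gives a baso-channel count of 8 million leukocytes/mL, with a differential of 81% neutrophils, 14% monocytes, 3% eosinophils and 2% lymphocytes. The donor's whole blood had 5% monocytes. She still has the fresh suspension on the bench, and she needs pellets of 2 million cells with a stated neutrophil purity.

**Question 1. Should she record the purity as 81%?**

No. Isolation causes neutrophils to discharge myeloperoxidase, the enzyme by which this instrument recognises them. Dimmer neutrophils get labelled as monocytes, so much of the apparent contamination may be false. Whole-blood percentages cannot help either, because the gradient deliberately changes the mixture.

**Question 2. Which reading can she use to make the pellets?**

She can use the baso count, since that channel examines nuclei and is unaffected by the loss. Dividing 2 million cells by 8 million/mL gives 0.25 mL per pellet.

**Question 3. How does she establish the real purity?**

She should count a stained cytospin from the fresh suspension, or use lineage-marker flow cytometry if she needs a precise figure for the few monocytes. She then multiplies each fraction by 2 million and records the technique. No correction factor is available, and the evidence comes from one laboratory. She can check for degranulation herself by looking for a neutrophil cloud further left than in the whole-blood peroxidase plot, with nuclear features unchanged.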